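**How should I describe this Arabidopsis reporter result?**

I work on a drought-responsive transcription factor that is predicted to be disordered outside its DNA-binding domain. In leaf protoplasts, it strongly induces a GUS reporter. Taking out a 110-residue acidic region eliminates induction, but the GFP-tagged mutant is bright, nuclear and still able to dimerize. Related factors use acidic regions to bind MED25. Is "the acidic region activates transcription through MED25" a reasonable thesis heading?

**Best answer:** For now, your heading should say that the deletion mutant does not induce the reporter. The real activation element could sit beside the acidic region and have stopped working when you joined the ends. Such a protein could still glow, enter the nucleus and dimerize.

To find out, walk through the acidic region and both adjoining stretches, removing roughly 15 residues at a time and skipping none. Also trim one splice form from either end, supplying a DNA-binding domain throughout, and see whether anything without the acidic region activates. For each protoplast batch, calculate (mutant − empty vector)/(wild type − empty vector), with replicates to separate weak from absent induction.

A small inactivating deletion within the acidic region supports your idea. If the only one lies next door, and that stretch works without the acidic region, reassign the activity. Either way, fill the gap with scrambled or unrelated residues of matching length. If induction returns, you have probably found a spacer for that readout, so test other functions individually.

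Consider MED25 last, using several small mutations that demonstrably prevent its binding. If induction persists, that counts against MED25.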